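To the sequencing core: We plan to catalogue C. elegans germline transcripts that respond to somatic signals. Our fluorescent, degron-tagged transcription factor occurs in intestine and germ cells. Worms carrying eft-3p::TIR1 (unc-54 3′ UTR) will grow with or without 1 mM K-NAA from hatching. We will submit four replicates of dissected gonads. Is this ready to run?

Your catalogue depends on one tool separating two populations. Such tools can include more than their validation suggested, so outsiders' properties go to the intended group. Routine bacterial typing, for example, can count a mouse's resident staphylococci as the strain administered. Likewise, transcripts controlled within germ cells could enter your list as responses to the soma.

This nominally somatic driver can deplete germline protein too, probably through weak TIR1 expression there. Labs differ on this, so please check before submitting. Measure germ cell fluorescence after your full treatment, against tagged worms without TIR1. Add samples with germline-only (sun-1p) and intestinal (ges-1p) depletion, measured likewise. Call a transcript soma-responsive when somatic depletion changes it with the germline factor preserved.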